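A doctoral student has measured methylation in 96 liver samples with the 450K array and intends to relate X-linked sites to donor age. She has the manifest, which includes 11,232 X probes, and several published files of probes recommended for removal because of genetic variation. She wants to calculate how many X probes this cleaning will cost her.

Begin with how such a file is made. Variants near a probe's end or at its extension site can distort the signal, so a compiler overlaps probe positions with a variant catalogue. A probe is listed only if the catalogue, as used, contains a qualifying variant there.

Let L be the listed probes, A the whole array and X the X probes. The loss is exactly

loss = |L ∩ X|.

The shortcut, 11,232 × |L| / |A|, agrees only if X is flagged at the array-wide rate. If X variants never entered the compilation, the intersection is empty however large L becomes. Thus zero signals absent coverage, with affected probes still retained. Chen's 2013 polymorphic list gives zero for X and Y. Its cross-reactive partner, derived from sequence alignment, includes both.

It follows that she should compute the intersection for each file and chromosome, using unique manifest IDs, and adopt a recent annotation containing X entries. For allele frequencies exceeding 1%, the result should be near 150–180. This counts flagged probes, and does not establish how many are truly distorted.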